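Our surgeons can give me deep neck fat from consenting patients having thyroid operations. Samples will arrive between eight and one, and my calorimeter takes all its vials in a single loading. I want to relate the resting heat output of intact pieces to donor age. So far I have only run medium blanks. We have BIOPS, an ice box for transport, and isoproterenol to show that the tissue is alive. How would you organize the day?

Plan to carry and hold the tissue in nutrient medium at 37 °C, and validate that choice before comparing donors.

In mouse brown fat, hours on ice can cut basal heat by about half, even with BIOPS and subsequent rewarming. Isoproterenol still drives output to its usual level, so it can show that tissue is alive while missing the loss of your main readout. Warm, fed mouse explants keep roughly their fresh output for six hours. That evidence is thin, and human fat needs its own check.

1. Prewarm high-glucose DMEM containing stabilized glutamine, HEPES and 1% bovine serum albumin. Bring it to surgery in a 37 °C carrier. Room temperature is an untested compromise.
2. Cut and immerse pieces immediately, noting the time. Mouse starting sizes are 4–22 mg for brown fat and 40–175 mg for white fat, so find a size that gives your mixed tissue a clear signal.
3. Load within six hours of the first excision. Across days, avoid letting older donors always wait longest.
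4. Weigh each piece and transfer it to assay DMEM. For a 200 µL fill, the medium volume in µL is 200 minus the tissue mass in mg. This keeps oxygen availability comparable.
5. Include medium-only blanks. Add isoproterenol to separate pieces just before sealing, and allow about 45 minutes for equilibration.
6. Subtract the blanks and calculate heat per gram over a shared window that ends before the cumulative curves level off.

For validation, run held tissue beside comparable tissue excised just before loading. Because donors differ, also use pilot days to split single biopsies between an immediate run and a delayed run. Divide held basal heat per gram by the fresh value, and calculate a confidence interval across donors. Proceed if it excludes losses large enough to distort your age comparison. Otherwise, shorten the wait or gather more validation samples.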